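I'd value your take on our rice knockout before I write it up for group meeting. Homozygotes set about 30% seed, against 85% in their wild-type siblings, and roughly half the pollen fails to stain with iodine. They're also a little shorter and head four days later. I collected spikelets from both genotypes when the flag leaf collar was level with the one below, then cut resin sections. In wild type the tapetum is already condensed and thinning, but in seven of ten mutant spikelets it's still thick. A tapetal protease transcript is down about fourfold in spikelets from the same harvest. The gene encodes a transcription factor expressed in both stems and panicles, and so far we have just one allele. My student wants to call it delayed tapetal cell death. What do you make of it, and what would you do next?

Delayed tapetal death is plausible, but my first suspicion is that the mutant spikelets were simply younger. The mutants are shorter and later, so collar position may mark a different anther stage, which could explain both the thick tapetum and the low transcript.

I'd resample several plants per genotype by anther length, matching them on microspore stage from tetrads to vacuolate microspores. Check the microspores in your existing sections first. Then repeat the sections and qPCR, adding TUNEL. A persistent tapetum with later TUNEL signal at matched stages would support your student. If the difference disappears, look at pollen maturation.

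Start a second allele or complementation now to tie the phenotype to the gene. For group meeting, I'd say "reduced fertility, with a possible tapetal delay".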